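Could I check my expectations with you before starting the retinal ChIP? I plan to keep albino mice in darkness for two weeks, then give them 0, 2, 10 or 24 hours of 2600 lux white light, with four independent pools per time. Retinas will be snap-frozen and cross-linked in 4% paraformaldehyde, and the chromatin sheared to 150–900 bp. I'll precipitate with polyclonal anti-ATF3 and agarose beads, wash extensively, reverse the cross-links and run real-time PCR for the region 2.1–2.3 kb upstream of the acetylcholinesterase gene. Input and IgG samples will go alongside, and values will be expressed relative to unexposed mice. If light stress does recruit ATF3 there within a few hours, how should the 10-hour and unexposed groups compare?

The signal here is the fraction of upstream acetylcholinesterase DNA recovered with ATF3. ATF3 is scarce in unstressed retina and induced by injury, and 2600 lux is a substantial stress for dark-adapted albino mice. Ten hours allows ample time for the protein to be made and to bind.

One concern is fixation. Four percent paraformaldehyde is stronger than the usual one percent and can mask epitopes or hinder shearing. To erase the difference, however, it would have to reduce specific recovery to the IgG level. A polyclonal antibody recognises several epitopes, fragments of 150–900 bp would show that shearing worked, and all groups receive the same treatment. With a short, consistent fixation, some loss of yield is more likely than loss of the contrast.

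Another concern is that light damage changes the material being compared, since photoreceptors begin to die and fragment their DNA. Major cell loss generally takes longer than ten hours, though, and normalising to input corrects for the amount of chromatin. This matters more for interpreting the 24-hour group.

Finally, the unexposed signal may lie close to background, making it a noisy denominator. That affects the precision of the fold change, but should not alter its direction. Showing percent input for ATF3 and IgG alongside the relative values makes this visible.

The 10-hour group should therefore show greater enrichment than the unexposed group: an earlier threshold cycle after input correction, a relative value above the unexposed value of 1, and a signal clearly above its own IgG control, which should stay low in both groups. As an illustration, a two-cycle advance would mean about fourfold enrichment. The actual size cannot be predicted from the design, and ten hours need not be the peak.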